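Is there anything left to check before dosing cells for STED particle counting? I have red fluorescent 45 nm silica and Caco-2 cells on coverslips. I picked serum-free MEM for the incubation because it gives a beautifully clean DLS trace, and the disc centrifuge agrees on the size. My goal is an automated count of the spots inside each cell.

Best answer: Add 10% fetal bovine serum to that MEM before adding the particles, then check dispersion by imaging exposed cells. Neither sizing instrument sees the membrane, where bare silica can gather into lumps micrometres wide. Those overload the photodiodes, watershed cannot divide them, and turning down the excitation makes single particles vanish. Serum prevents this, probably by coating the silica with protein.

Try one coverslip first. Distinct spots without big surface lumps mean you can count, while lumps call for a lower dose. Your numbers will describe uptake with serum.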